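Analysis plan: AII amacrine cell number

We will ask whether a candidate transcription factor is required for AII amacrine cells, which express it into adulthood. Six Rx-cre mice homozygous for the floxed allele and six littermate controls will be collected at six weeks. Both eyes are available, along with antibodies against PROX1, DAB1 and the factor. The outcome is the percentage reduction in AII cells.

The primary comparison will use fully deleted nasal retina. Rx-cre can leave other regions mosaic, so conventional dorsoventral sections would include cells with an intact gene. For a cell-autonomous effect, observed loss is roughly true loss multiplied by the fraction recombined. An absolute requirement would therefore look like a halving wherever only half the cells recombined.

Eyes will be marked for orientation in place and logged by side. One per mouse will be wholemounted and stained for the factor. Regions will be defined from that staining before AII cells are counted. The nasal advantage is a qualitative observation with little replication, so our own map will take precedence.

The second eye will be sectioned nasotemporally through the optic nerve head. We will count bright PROX1 nuclei bordering the inner plexiform layer and confirm with DAB1. Loss will be calculated as 1 − (mutant density / control density) at matching positions, with temporal values reported separately.

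Remaining AII cells will be co-stained for the factor. Positive cells will be classed as escapers, and negative cells as persisting without it.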